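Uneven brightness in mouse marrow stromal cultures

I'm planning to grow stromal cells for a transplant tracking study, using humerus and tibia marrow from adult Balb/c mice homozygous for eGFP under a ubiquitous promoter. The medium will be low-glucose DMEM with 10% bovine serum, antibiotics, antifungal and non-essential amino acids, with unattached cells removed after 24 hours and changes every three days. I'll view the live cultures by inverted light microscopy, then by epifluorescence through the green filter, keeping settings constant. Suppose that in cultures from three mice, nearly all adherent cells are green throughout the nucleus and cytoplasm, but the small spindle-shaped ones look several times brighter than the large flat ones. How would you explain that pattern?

A widefield microscope collects fluorescence from the whole depth of a cell, so brightness at each point depends on both eGFP concentration and cell thickness. Untagged eGFP diffuses through the cytoplasm and nucleus, which fits the distribution you describe. A compact spindle cell might be roughly 3 to 6 µm thick, whereas much of a widely spread cell is about 1 µm or less. That alone can give a severalfold difference.

Could the flat cells be silencing the transgene? Ubiquitous promoters do vary with cell state, but silencing would tend to give patches of negative cells, whereas nearly all of yours are green and brightness follows shape in all three mice. To measure any remaining difference in expression, you could compare background-subtracted fluorescence summed over whole cells, allowing for their volume.

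The most likely explanation is therefore cell geometry. Both types express eGFP, but the spindle cells hold it in a smaller, thicker footprint, while the flat cells spread it thinly and look dimmer.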